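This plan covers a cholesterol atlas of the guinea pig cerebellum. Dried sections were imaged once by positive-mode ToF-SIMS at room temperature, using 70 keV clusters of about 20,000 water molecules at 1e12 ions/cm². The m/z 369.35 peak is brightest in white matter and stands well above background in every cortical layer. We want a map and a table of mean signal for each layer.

Beam choice would need revisiting if grey matter were nearly blank, as can happen with gentle but low-yielding Ar/CO2 clusters and sometimes with C60. These images were acquired with water clusters, already the preferred starting point for grey matter, and every layer is detected. We will therefore analyse them as they stand. We will outline each layer, divide its counts by dose and area, and average within each animal before summarising across animals. Maps will share one intensity scale, and the table will report ion yields. No repeat acquisition is needed.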